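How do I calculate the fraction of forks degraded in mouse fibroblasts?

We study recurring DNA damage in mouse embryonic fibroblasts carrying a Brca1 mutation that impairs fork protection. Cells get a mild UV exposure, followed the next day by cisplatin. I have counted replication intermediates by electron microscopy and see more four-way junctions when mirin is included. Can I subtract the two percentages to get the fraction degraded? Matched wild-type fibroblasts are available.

That subtraction assumes mirin only preserves reversed forks that would have formed anyway. However, MRE11 also acts on the competing pathway that leaves gaps behind forks, and your UV exposure may boost that pathway through PRIMPOL. Mirin suppresses detectable gaps and may shift those forks into reversal. You could therefore calculate substantial degradation where hardly any occurred. The first two steps below matter most.

1. Assay degradation separately. Using your microscopy treatments, pulse IdU for 20 minutes, then CldU with cisplatin for 60 minutes. Measure IdU length only on fibers bearing both labels, with and without mirin. Include mutant cells given cisplatin alone as a positive control. Look for roughly 30% shortening that mirin prevents, though your fibroblasts may differ.

2. Count reversal without mirin in wild-type cells, where reversed forks are protected. The minimum design is mutant and wild type, each given cisplatin alone or UV followed by cisplatin. Wild-type cells tend to adapt less, so replicate enough to resolve a fall of about a third.

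3. Score single-stranded gaps within daughter arms in every sample, ignoring those at the junction. Repriming can about double the share of gapped forks. Check your existing mirin images too, since fewer gaps there means the drug is doing more than protecting regressed arms. Confirm gaps by S1 nuclease shortening of fibers.

4. Manipulate PRIMPOL. If it is responsible, depletion should restore degradation in UV-pretreated mutants, while overexpression in wild type should add gaps and reduce reversal.

Low reversal and short tracts, both corrected by mirin, support degradation. Intact tracts, extra gaps and reduced reversal in wild type support suppressed formation, whatever mirin does to the count.

The evidence comes from few cell lines, and redirection is unproven, since mirin might simply keep gaps too small to see. Intact fibers also exclude only extensive resection. With your present data, report a mirin-sensitive frequency and leave the mechanism open.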